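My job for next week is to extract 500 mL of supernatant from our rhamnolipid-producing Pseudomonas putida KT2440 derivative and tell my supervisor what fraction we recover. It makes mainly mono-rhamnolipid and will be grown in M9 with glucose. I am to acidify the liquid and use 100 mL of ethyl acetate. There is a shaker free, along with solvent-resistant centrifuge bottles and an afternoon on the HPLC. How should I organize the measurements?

Above all, I must measure the rhamnolipid in the clear solvent and divide that mass by the starting mass. The water will look almost fully stripped even though a third to three quarters of the product typically misses the extract.

I'll reserve a starting sample, set the rest to pH 3 and add the ethyl acetate. After 30 minutes at 250 rpm and room temperature, I'll centrifuge, collect the clear solvent and save the interphase between the layers. HPLC concentration times measured volume will give me masses for the starting liquid and both final phases.

Will pH 3 prevent the loss? No. It produces less interphase than pH 1, 6 or 8, but I should still count on a third or more going missing. If an acetonitrile extract shows product in the interphase, I can try re-extracting that layer or using more solvent. Neither is sure to work, so I would have to measure any gain.

I'll give my supervisor the solvent-based figure and keep the interphase until the mass adds up.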